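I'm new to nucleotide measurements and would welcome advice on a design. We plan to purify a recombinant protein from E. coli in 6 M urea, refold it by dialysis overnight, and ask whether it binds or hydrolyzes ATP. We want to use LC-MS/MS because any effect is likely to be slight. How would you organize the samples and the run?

Budget extra protein, because your most useful control is the same batch, handled identically, with ATP left out. Synechocystis PspA refolded this way can give ATP and ADP traces on its own. Yours might too, and the customary ATP-only tube would let them pass as binding or hydrolysis.

Begin with replicate extracts of buffer and two quantities of untreated protein, made with fresh reagents. Run them once a solvent injection is clean, before any standards or reactions. Next, spike them to prove you can see traces, and repeat with better sensitivity if you can't.

Should the blanks show nucleotide, clean up and start over. Should all unspiked extracts be empty, that batch needs no adjustment. If more protein gives more signal above the blanks, the preparation contains nucleotide, wherever it came from, so assay each batch.

Then run your reactions with both controls, scattering buffer blanks through the extraction and injection order. For a background large enough to matter, I'd first try deducting the untreated content per mole of protein. This won't count exchange with previously bound nucleotide, so present it as the net increase.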